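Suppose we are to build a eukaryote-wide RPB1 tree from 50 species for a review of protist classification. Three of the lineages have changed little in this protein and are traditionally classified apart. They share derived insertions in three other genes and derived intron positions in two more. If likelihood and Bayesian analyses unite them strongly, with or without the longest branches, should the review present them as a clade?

We can work out the answer from how the data arise.

1. Each lineage inherits an ancestral protein and accumulates substitutions. The expected number on a branch is its rate multiplied by its duration.

2. Evidence for a clade comes from changes on the stem leading to its common ancestor. Where ancient splits came in quick succession, those changes are few, and later ones can overwrite them.

3. Sequences can also match through retained ancestral residues, convergence or gene transfer. Support values measure how firmly an alignment favours a group under a model, without identifying the source of the resemblance.

4. A single protein can therefore give more confidence than it warrants. In deep RPB1 trees, some of the slowest sequences do form unexpected, well-supported clades that withstand removal of long branches. The cause is unsettled, and when that gene is the only evidence, the group should be reported as unresolved.

5. What resolves such a case is evidence that arose separately from the protein's substitutions. Here the three lineages share derived insertions and intron positions across five other genes. A low rate in RPB1 could not have put them there, and neither could convergence in RPB1 or transfer of that gene. The corroboration is already in hand.

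6. Ranking the sequences by rate would consequently change nothing. Real relatives can all be slow, and their slowness takes nothing away from markers elsewhere in the genome.

The ordinary procedure follows. Align the proteins, remove ambiguously aligned columns, select a substitution model, and infer the likelihood tree with bootstraps. Run the Bayesian analysis, confirm that independent chains agree, and repeat without the longest branches. If the three lineages unite as supposed, present them as a clade, citing the support values alongside the insertions and introns.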